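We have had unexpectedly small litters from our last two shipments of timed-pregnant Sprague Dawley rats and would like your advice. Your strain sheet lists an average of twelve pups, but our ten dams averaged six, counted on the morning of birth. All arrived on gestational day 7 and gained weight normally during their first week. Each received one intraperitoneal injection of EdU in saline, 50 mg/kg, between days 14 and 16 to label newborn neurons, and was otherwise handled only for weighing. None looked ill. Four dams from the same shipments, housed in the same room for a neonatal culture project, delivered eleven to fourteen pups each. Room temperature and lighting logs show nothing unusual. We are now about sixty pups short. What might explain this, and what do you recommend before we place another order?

The likeliest explanation is EdU toxicity causing fetal loss. EdU damages cells over subsequent divisions, so in rats even one injection above roughly 25 mg/kg can reduce litter size by birth. Assuming your four culture dams were uninjected, their normal litters argue against shipping, stock or housing problems. Injection stress or injury is less likely, and overnight cannibalism could be hiding stillbirths.

Before reordering in full, we recommend the following:

- Lower the dose. Pilot 10 and 25 mg/kg EdU, which should label clearly with little effect on litters, alongside saline controls. The exact threshold is uncertain, so check labeling, live fetuses and resorptions around day 20, and size your order from that yield. Losses with saline too would implicate the injection.
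- Count uterine implantation scars in the treated dams. About twelve would confirm loss after implantation, while six would suggest small litters from the outset.
- Use BrdU at 50 mg/kg if lower doses still cause losses or label poorly.

Please involve your veterinarian, and interpret the surviving pups cautiously, since their brain development may be affected.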